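How much does "specific" promise about places nobody sampled? The mouse driver γGT-Cre is used to delete genes in kidney, and a limb bone can test clean while the spine undergoes deletion too. That possibly causes deformities which are then attributed to the kidney. Whenever a tool reaches an unexamined site, its intended target gets the credit.

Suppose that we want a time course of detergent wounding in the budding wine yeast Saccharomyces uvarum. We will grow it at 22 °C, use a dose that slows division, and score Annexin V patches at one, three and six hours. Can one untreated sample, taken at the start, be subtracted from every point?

Again, a signal is being assigned wholly to one source.

| Mouse | Yeast |
|---|---|
| Driver | Annexin V |
| Kidney | Wounds |
| Spine | Possibly bud scars |
| Kidney's role overstated | Damage overstated |

Scars expose phosphatidylserine in untreated baker's yeast, so suspect them here. As the share of mothers shifts, a fixed subtraction could create or hide a trend.

Schedule a mock sample at every point, and add Calcofluor white throughout. Check whether mock patches fall on ring-shaped scars, then count only cells with patches elsewhere, including on chitin spots, which wounds produce in baker's yeast. Also reserve undigested cells for 15-minute DAPI tests, treated and mock, with and without 20 mM EGTA. Unless calcium is chelated, rapid repair may hide most wounds from the dye.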